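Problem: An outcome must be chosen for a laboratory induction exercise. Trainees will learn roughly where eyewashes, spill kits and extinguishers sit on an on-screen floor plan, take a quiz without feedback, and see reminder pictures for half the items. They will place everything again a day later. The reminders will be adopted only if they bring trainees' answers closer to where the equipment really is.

Diagnosis: After loose training and an uncorrected quiz, people tend to repeat their own misplacements, so distance from the target can conceal how steady a memory is. That matters when stability is the question. Your adoption rule concerns correctness alone, and an eyewash consistently put in the wrong corner is still misplaced.

Action: Match reminded and unreminded items on initial quiz error. Measure the straight-line distance from each next-day answer to the real location, compare the two sets within trainees, and base the decision on that difference.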